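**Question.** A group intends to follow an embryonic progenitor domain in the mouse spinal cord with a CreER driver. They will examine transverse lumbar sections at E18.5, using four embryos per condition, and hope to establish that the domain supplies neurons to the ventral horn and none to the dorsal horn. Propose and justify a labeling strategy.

**Model answer.** A claim of exclusivity rests on the place where nothing is seen. Any tracer that needs both triggering and continued expression can fail silently, making a lineage look more restricted than it is. Here, dorsal neurons would be overlooked if their progenitors escaped recombination or the reporter were inactive in them.

In the forebrain, ROSA26R lacZ usually labels broadly, yet apparently misses some Fgf8- and Fgf17-lineage neurons. The cause is unknown and laboratories differ, so for spinal cord this is only a suspicion to test.

A blank dorsal horn with ROSA26R alone would nevertheless be insufficient. First confirm efficient Cre activity before dorsal neurons are born, comparing pulses a day apart. Then make separate crosses to ROSA26R, for progenitors and descendants, and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, for neurons only. Match tamoxifen and lumbar levels at E18.5. Dorsal label unique to Tau suggests a ROSA26R false negative. If both are blank, report no contribution detected under those conditions.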